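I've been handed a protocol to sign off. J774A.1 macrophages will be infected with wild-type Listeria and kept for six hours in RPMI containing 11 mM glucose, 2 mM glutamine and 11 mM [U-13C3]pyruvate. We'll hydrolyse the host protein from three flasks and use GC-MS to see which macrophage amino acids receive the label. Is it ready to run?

I pause at the labelled nutrient sharing a medium with the cells' everyday fuel. Cells offered both may leave the newcomer outside, and then a blank spectrum gets mistaken for an inactive pathway. With glycerol as the tracer, even 2.5 mM glucose can leave both these macrophages and their bacteria unlabelled, probably by hindering uptake. A glycerol protocol would have to go glucose-free for those six hours.

For that to matter here, glucose would have to shut out this particular tracer. Ours is pyruvate, which labels host amino acids well in this system alongside equimolar glucose. We have 11 mM of each, and host amino acids are exactly what we're measuring.

I'll approve it as written, with the glucose left in, harvest at six hours and the normal correction for natural abundance.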